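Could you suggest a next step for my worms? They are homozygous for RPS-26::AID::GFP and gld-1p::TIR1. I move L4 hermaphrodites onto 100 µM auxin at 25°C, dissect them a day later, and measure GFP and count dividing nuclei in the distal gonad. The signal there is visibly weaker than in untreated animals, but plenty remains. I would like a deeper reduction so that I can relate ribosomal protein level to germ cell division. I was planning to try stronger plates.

Keep your strain and raise the dose as planned. Changing drivers comes first when the goal is less ribosomal protein in hatchlings, because *gld-1p* can leave offspring unchanged even at high auxin, and *sun-1p* is then the better choice. Your readout is the adult's distal gonad, where *gld-1p* is active and your signal already responds. Try 100, 250, 500 and 1,000 µM alongside untreated animals of the same strain. Hold exposure time and imaging settings constant, then plot dividing nuclei against background-subtracted distal GFP.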